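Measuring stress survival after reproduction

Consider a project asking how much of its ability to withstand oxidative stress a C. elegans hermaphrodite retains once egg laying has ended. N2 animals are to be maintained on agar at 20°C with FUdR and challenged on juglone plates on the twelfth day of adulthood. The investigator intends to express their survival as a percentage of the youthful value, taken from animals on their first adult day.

The choice of denominator largely decides this result. Under these conditions, acute juglone resistance increases to a peak near day 3 before declining, and first-day adults survive less well than twelfth-day adults. The proposed figure would exceed 100 percent even though the old worms have lost resistance. The reference must instead come from an age series.

Begin by synchronizing cohorts on staggered dates, so that adults of days 1, 3, 5, 8 and 12 are available at once. Supply 25 µM FUdR from adulthood to stop eggs hatching internally. High doses begun in larvae can mask an early decline. Allow at least three biological replicates of 20 animals for every age in every assay.

Next, challenge all ages in three parallel plate assays. Record survival every hour on fresh 240 µM juglone, every day on 2 mM paraquat containing 25 µM FUdR, and every hour for 8 hours at 37°C. Also test day 1 and day 2 adults without FUdR on juglone and heat. The early gain on juglone does not depend on the drug, whereas heat survival can be improved by it. Where FUdR alters the ranking, present the conditions separately.

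Evaluate the hourly records by repeated measures ANOVA and the paraquat curves by log-rank test, then rank the ages for each stressor. Paraquat resistance also peaks near day 3, although first-day adults are not unusually sensitive to it. For heat, day 1 remains a valid reference. Each stressor therefore needs its own denominator.

Because results differ among laboratories, complete this series locally before adopting a two-group routine. Expect the juglone maximum at about day 3, and report retained resistance as 100 × (day 12 survival ÷ survival at the observed peak age), using the same exposure time for both.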